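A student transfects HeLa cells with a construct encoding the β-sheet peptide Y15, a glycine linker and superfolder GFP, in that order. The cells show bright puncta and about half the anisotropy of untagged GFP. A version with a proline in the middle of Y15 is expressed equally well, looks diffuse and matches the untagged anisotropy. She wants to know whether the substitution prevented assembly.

**1. When can diffuse fluorescence misrepresent a tag's ability to assemble?**

A capable tag can perform poorly at the extreme C-terminus. A monomeric cargo can also form invisible clusters that still lower anisotropy.

**2. Does either concern apply here?**

Neither does. Both tags are N-terminal, and the shared cargo dimerizes weakly and plainly supports puncta. The mutant's anisotropy also gives no hint of hidden clusters.

**3. What should she conclude?**

She should accept the straightforward reading that proline disrupted assembly, and use the mutant as her negative control without redesigning anything.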